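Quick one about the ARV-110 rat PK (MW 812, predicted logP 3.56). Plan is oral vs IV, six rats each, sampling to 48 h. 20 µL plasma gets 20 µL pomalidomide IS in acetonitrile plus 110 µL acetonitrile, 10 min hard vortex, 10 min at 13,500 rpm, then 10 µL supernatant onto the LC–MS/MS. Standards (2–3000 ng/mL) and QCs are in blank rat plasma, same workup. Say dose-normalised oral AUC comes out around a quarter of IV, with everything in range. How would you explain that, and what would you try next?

Consider what an ARV-110 molecule experiences in the tube. It starts largely bound to plasma protein, then meets 6.5 volumes of acetonitrile, which unfolds that protein and favours release. Some drug could be trapped in the pellet, but ten minutes of vortexing allows extraction, and standards and QCs suffer the same loss. To distort the AUC ratio, recovery would have to differ between routes, by fourfold to explain the whole gap. The molecule carries no memory of its route, and concentration-dependent recovery would show in the calibration and QCs.

While awaiting precipitation, its glutarimide ring can hydrolyse. Prompt chilling and similar handling of both arms make a large differential loss unlikely, so what is measured should fairly represent circulating parent drug.

The bigger losses come earlier. After swallowing, a molecule of 812 Da must dissolve, stay dissolved on leaving the stomach, cross the epithelium despite its size and possible efflux, and survive the gut wall and liver. An injected molecule skips that first passage.

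The result therefore indicates oral bioavailability of about 25%, which is respectable for a PROTAC and most likely reflects incomplete dissolution and permeation, with some first-pass loss. The next step is to compare IV blood clearance with rat hepatic blood flow, roughly 55–80 mL/min/kg. If clearance is far lower, the liver cannot explain a 75% loss, and a lipid formulation or amorphous dispersion, alongside a fed versus fasted comparison, is the best experiment. Little improvement would point towards permeability, efflux or gut metabolism.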